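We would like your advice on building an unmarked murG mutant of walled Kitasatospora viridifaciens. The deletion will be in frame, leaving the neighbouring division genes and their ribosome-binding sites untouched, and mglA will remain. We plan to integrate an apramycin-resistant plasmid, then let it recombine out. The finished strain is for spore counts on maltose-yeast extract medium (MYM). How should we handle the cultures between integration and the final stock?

Disrupting downstream division genes is the obvious hazard in this cluster, and your in-frame design addresses it.

What needs planning is the moment at which the function actually disappears, which in a two-step procedure comes well after the first selection. Conditions that are fine for an established mutant may not let a new one emerge, so an apparently routine passage can decide the outcome.

Your integrants will still have murG. When the plasmid leaves, it can either restore the original gene or leave the deletion. On MYM, expect to get the original back, which would look like good evidence of essentiality. Yet MglA can replace MurG, and the finished mutant sporulates normally on MYM.

The known way through is to recover murG deletions on high-sucrose LPMA. Why it works is unresolved, and an unmarked deletion is an adaptation of the marked procedure, so I can't promise a yield. Use the complete medium, with 20% sucrose, 25 mM magnesium chloride and 5% horse serum, since sucrose may not be the only ingredient that matters.

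Select the integrants on LPMA at 30°C, and use it for the antibiotic-free passages and the screen for apramycin sensitivity too. Test candidates by sensitive PCR, because these cells carry several chromosomes and an intact copy can linger. As soon as a clone is clean, put it on MYM, check for hyphae and prepare your spore stock.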